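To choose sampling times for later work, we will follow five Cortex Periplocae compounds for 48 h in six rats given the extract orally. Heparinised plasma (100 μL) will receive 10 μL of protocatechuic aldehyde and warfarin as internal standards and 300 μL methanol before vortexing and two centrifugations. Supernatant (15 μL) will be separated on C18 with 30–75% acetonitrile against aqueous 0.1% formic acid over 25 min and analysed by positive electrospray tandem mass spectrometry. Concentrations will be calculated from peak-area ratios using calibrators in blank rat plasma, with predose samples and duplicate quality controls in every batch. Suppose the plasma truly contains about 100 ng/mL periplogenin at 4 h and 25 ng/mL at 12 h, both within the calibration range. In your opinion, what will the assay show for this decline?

Your preparation dilutes plasma about 4.1-fold, so the two extracts will contain roughly 24 and 6 ng/mL periplogenin. A 15 μL injection delivers about 370 and 90 pg. Those amounts are far below column capacity and unlikely to saturate the electrospray, and your calibrators cover both. Three volumes of methanol should release protein-bound drug and keep it dissolved, with a similar recovery at each level.

Matrix suppression deserves a thought, because methanol leaves phospholipids behind and a gradient ending at 75% acetonitrile may not clear them between injections. However, suppression shared by samples and plasma calibrators cancels. To turn a fourfold decline into a twofold one, the analyte-to-standard response would have to differ twofold between these samples. Shifts of roughly 10–20% are more plausible, and large drift should show in your quality controls. Warfarin is the better reference for periplogenin, since protocatechuic aldehyde will elute near the solvent front and track it less well.

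The other possibility is that periplocin and periplocymarin lose their sugars in the ion source and give periplogenin ions. That would inflate the result only if they eluted with it. Their sugars alter retention, and a gradient of just 1.8% acetonitrile per minute should separate the three. Injecting each standard alone while monitoring the periplogenin transition will confirm this.

I would expect the assay to show the decline faithfully, at about 100 ng/mL at 4 h and 25 ng/mL at 12 h, each within roughly 15%. That is a fall of about 75%, or two halvings in eight hours, giving an apparent half-life near 4 h. Use the later points before calling it the terminal half-life, since periplogenin may still be forming from its glycosides during this interval.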